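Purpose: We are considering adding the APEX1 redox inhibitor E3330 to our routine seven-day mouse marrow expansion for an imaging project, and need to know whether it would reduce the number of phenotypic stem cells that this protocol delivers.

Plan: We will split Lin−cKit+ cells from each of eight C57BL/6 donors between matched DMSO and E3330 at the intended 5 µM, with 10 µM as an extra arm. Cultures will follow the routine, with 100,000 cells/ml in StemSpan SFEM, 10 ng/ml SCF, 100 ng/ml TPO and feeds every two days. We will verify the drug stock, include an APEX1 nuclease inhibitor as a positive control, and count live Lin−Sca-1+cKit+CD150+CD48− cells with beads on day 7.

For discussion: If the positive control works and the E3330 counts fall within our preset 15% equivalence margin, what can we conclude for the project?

Our question is how many cells of a defined phenotype the routine culture delivers with E3330 present, and the experiment measures that directly. Splitting each donor's cells removes much of the variation between mice, while bead counts prevent a stable percentage from hiding a fall in total yield.

E3330 is lipophilic, so some may bind the albumin in SFEM or be lost to plastic, and the cells may metabolise some between feeds. The free concentration could therefore be well below 5 µM. That would matter if we were claiming that APEX1 redox activity is dispensable, especially as the nuclease inhibitor tests a different function. However, the same losses will occur in the imaging project, which uses the same medium, density and feeding schedule. They are part of the treatment we are evaluating, and verifying the stock deals with the possibility that we simply added bad compound.

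The cells could also change without the count showing it. Surface markers shift in culture, and cells in our gate on day 7 will not all be capable of repopulating a mouse. Similarly, slower division might be offset by less differentiation. Neither possibility undermines the answer, because we are asking for the final number of phenotypic stem cells. A working positive control will show that our culture and staining can register a loss of them.

If the confidence interval for the paired comparison at 5 µM lies within our 15% margin, we can conclude with good confidence that adding E3330 at the intended dose does not change that yield by an amount we consider important. Noisy data would widen the interval, so they would be unlikely to give us false reassurance. Equivalence at 10 µM would also suggest some room for dosing error, although the decision rests on 5 µM.

We should run the experiment as planned and, if it gives that result, add E3330 to the expansion for the imaging project.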